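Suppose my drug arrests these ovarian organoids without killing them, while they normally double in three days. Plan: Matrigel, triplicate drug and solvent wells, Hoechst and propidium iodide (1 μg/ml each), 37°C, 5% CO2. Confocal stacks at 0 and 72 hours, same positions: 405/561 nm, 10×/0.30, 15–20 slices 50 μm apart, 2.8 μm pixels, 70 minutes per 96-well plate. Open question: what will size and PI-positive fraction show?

The starting point is how much growth there is to see. Seventy-two hours allows one doubling, which for a compact organoid means twice the volume, about 1.6 times the projected area and 1.26 times the diameter. A 100 μm organoid would reach about 126 μm, a gain of roughly nine pixels. That is measurable when the same organoids are followed, although the 50 μm slice spacing makes projected area more dependable than reconstructed volume.

Light damage deserves consideration, since 405 nm excites a dye bound to DNA. To obscure the result, the first scan would have to stall or kill a substantial share of the control cells. Yet 70 minutes per plate is about 44 seconds per well, spread over the whole field and 15–20 planes, with only microseconds of dwell per pixel through a low-aperture objective. Three dark days follow, and the final scan comes too late to affect growth. At ordinary laser settings, appreciable damage is unlikely.

Hoechst itself is a more credible influence if it stays in throughout. At 1 μg/ml, a little under 2 μM, it can slow proliferation in sensitive cultures. That would narrow the gap between the groups, though erasing it would require nearly complete arrest of the controls. The known doubling time provides a check: if solvent wells fall well short, they should be compared with wells stained only at the endpoint.

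The expected result is that solvent organoids grow by up to roughly 60% in area, while treated organoids stay near their starting size, perhaps enlarging slightly as arrested cells gain mass. Treated organoids will therefore finish as small as about two-thirds of the control area. The PI-positive fraction should remain low and similar in both groups. Size will reveal the arrest, while PI alone would make the drug look inactive.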